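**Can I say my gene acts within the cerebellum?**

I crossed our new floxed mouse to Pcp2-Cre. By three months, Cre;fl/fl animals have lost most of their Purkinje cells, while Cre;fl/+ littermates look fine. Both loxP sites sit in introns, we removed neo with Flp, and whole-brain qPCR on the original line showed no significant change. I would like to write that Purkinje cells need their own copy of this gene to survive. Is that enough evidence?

You could be blaming Purkinje cell deletion for a body-wide defect. Only your mutants carry two engineered copies, and these can be nearly null without Cre, despite intronic sites, neo removal and reassuring qPCR. Stain Cre-negative fl/fl cerebella for the protein before the cells die, then count cells at three months, alongside wild types and both existing groups. If protein and counts are normal, your claim is supported. If they are reduced, credit Cre with only the extra loss. If they match your mutants, report a constitutive hypomorph whose site of action is unknown.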